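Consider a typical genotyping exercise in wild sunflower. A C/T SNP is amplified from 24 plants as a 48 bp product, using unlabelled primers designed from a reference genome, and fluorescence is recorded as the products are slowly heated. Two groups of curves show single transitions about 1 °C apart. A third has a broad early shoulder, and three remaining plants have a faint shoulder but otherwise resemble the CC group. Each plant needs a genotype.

Withhold those three calls, because a second heterozygote shape suggests a variant beneath a primer. Even a 5' mismatch can delay one chromosome's amplification, pulling a heterozygote's curve toward the homozygote of the perfectly matched allele. Choosing the nearest group could therefore turn CT into CC.

Repeat the three samples. If the shape persists, use outside primers to sequence about 500 bp around the SNP from an unusual heterozygote, a normal heterozygote and a homozygote. Evidence for the 5' effect is limited, so inspect both primer sites directly. Replace the assay if either varies.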